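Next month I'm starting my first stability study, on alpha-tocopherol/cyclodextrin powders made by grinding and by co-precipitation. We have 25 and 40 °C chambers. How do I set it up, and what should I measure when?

I'd run six months at 25 °C/60% RH and 40 °C/75% RH, with remaining tocopherol by HPLC as the main result. Oxidation is the likely loss route, so keep air exposure identical and exclude light. If your chambers don't control humidity, use sealed boxes containing saturated sodium bromide (about 58% at 25 °C) or sodium chloride (75% at 40 °C).

Make three independent batches per method if you can, dried and sieved alike. Include a physical mixture and tocopherol alone as controls. Weigh about 100 to 200 mg into a separate amber vial for each batch, condition and time point, with 20% spares. Leave them open to compare the protection each method gives, and add a capped set if you want shelf life in packaging. Keep references under nitrogen at −20 °C.

Sample at 0, 1, 2, 4, 8, 13 and 26 weeks at 40 °C, and at 0, 4, 13 and 26 weeks at 25 °C, continuing to a year if little changes. Each time, record assay, appearance and water content. At the start, middle and end, add powder diffraction or DSC, plus dissolution if it matters for your application. Measure surface tocopherol initially with a quick hexane rinse, since a larger uncomplexed fraction could explain faster loss.

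Spend this month checking the assay. A C18 column with methanol at 1 mL/min and detection at 292 nm is a good start. Dissolve the complex in a little DMSO, dilute with ethanol, centrifuge, and confirm 95 to 105% spike recovery and that a second extraction yields nothing more. Check that a peroxide-stressed sample gives degradation peaks separate from tocopherol, and prepare standards fresh. Assay a freshly ground batch against the physical mixture too, since high-energy milling may degrade some tocopherol before storage begins, which diffraction and DSC can miss. If it reads low and the rest isn't stuck to the equipment, grind more gently.

Report content on a dry basis as a percentage of each batch's initial value, because water uptake otherwise looks like degradation. Compare loss rates and time to 90% remaining, but don't rely on an Arrhenius extrapolation from two temperatures.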